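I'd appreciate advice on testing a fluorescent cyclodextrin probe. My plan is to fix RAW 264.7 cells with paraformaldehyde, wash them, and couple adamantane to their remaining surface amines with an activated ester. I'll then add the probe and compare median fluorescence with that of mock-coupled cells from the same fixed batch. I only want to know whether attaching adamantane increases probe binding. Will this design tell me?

Yes, it will. A comparison with unlabeled macrophages becomes troublesome when living RAW 264.7 cells are fed 400 µM Ac4ManNAda for 48 h. That treatment activates them without any cyclodextrin, so additional tumor-cell capture cannot simply be assigned to host-guest binding. Your cells will be fixed before they encounter adamantane. They cannot respond by raising receptor levels, rebuilding actin or taking up more material, so there is no activation to control for.

Divide the fixed suspension in two. Give one half the coupling reagent and the other the same solvent and buffer, then quench and wash both identically. Stain equal cell numbers with the same probe concentration for the same time, keeping an unstained portion of each for background fluorescence. Acquire everything with the same settings, gate on single cells, and subtract each sample's background from its median. Repeat with independent preparations.

Go ahead with your mock-coupled reference, and read a reproducibly higher signal as increased probe binding caused by the adamantane coupling.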